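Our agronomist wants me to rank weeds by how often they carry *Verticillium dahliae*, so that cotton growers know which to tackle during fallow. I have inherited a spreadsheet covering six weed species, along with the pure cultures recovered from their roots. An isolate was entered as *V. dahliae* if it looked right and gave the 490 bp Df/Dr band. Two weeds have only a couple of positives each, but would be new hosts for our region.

My ranking can be no better than that species column, and its entries are still provisional. *Gibellulopsis nigrescens* occurs on cotton, passes for *Verticillium* and can give that very band. Df/Dr can also respond to *V. isaacii* and *V. longisporum* A1/D1. Just two mistaken names could create a false host record.

Could I subtract an error rate? No, the evidence is too sparse, and errors might cluster in one weed. I have to check the cultures themselves.

First I will send ITS1/ITS4 products from every isolate I might count for sequencing. After aligning and evenly trimming them with authenticated *G. nigrescens* and all ten *Verticillium* species, I will bootstrap a tree rooted on *Gibellulopsis*. Those sitting with *V. dahliae* then get A1f/A1r, with a positive control, and any showing 310 bp come out as *V. longisporum*.

Only then will I divide plants with a confirmed isolate by plants sampled for each weed. Anything I cannot sequence goes in a separate presumptive column and supports no new host claim.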